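Preincubation is supposed to give an inhibitor time to bind its enzyme. I read, though, that lomitapide can lose its effect altogether after an hour with the crude membranes that supply its target. Possibly other enzymes there metabolise it, although that is unconfirmed.

The explanation is firmer for a fatty acid transfer assay in yeast membranes. Host enzymes dismantle one product almost as it forms, so the best substrate looks like a bad one. What I take from both is that a crude preparation may do more than the one thing I'm watching.

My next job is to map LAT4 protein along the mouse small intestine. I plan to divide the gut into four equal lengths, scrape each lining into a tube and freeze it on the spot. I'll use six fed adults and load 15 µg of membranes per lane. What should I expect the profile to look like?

Each tube will be a crude mixture too, with enzymes free to remove my target whenever conditions allow. Scraping probably bursts the cells and stirs in mucus and digestive proteases. LAT4 then corresponds to the lost drug or product, and the proteases to the unwanted activities. I should expect too little full-length protein, perhaps with fragments. I can't predict how much will go, and if the loss varies along the gut, I could draw a gradient that the mouse never had.

Since scrapings may leave no LAT4 worth blotting, I'll switch to villi. That costs time, but gives usable protein, and even phosphorylation changes stay detectable. I'll open and wipe each length, wash it three times in 20 mL of calcium- and magnesium-free PBS, and rotate it for 30 minutes with 2 mM EDTA. Then I'll invert it in fresh PBS and pellet the villi, working at 0–4°C with protease and phosphatase inhibitors. One pilot mouse comes first, to check all four regions for fragments.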